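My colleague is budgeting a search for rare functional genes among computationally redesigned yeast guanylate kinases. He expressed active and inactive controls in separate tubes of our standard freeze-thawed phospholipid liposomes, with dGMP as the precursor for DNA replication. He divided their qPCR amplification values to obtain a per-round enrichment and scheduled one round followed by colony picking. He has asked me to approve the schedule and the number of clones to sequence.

I would hold off on approval. Both decisions depend on enrichment when genotypes share a suspension, and his inactive control never had a producing neighbor. In the library, nucleotide from functional kinases may cross membranes despite being charged and support failed designs. This can happen with only one gene per vesicle. He could end up sequencing mostly inactive clones.

He should first prepare a less permeable membrane containing 30 mol% cholesterol, with 35% DOPC, 25.2% DOPE, 8.4% DOPG and 1.4% 18:1 cardiolipin.

Next comes the essential measurement. He should load the two controls into separate liposome batches, finish all freeze-thaw cycles, and only then blend equal amounts. The blend and both unblended batches are incubated with DNase outside. Blending the DNA instead would leave him unable to distinguish shared product from shared compartments.

For each template, specific qPCR gives A = E^(Ct_start − Ct_end), where E is the fold increase per PCR cycle. An inactive A that rises in the blend signals cross-feeding. The blend's A_active/A_inactive is the relevant enrichment.

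Replicates with and without cholesterol will show which membrane discriminates best while leaving enough active DNA for cloning. He needs this comparison because 30% rests on little evidence and will probably leave some feeding. If much remains, he can try capturing or diluting the escaped product and repeat the test.

He should then verify enrichment using premixed templates, lowering the DNA concentration if it deteriorates.

Only that verified factor, F, belongs in the budget. Moving from an active-to-inactive ratio R0 to a target R takes about log(R/R0)/log(F) rounds, rounded up. For illustration, fivefold enrichment would need three rounds to take 1:100 past 1:1. The expected active share of picked clones is R/(1 + R), which tells him how many to sequence.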